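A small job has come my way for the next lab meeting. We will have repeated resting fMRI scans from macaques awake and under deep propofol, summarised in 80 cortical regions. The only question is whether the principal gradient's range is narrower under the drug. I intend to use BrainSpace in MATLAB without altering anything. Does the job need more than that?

Deep propofol narrows gradient range in coarsely parcellated macaque cortex under the default settings, and it does so with a cosine kernel or higher density as well. For this contrast, those choices lead to the same answer.

They part company over light propofol and over sevoflurane, where the defaults give no significant narrowing and some alternatives do. If I had those conditions, or wanted to argue that a state leaves the range untouched, I would have to vary kernel and density. My only anaesthetic condition is deep propofol, so the ordinary route fits.

First, I'll record the settings before looking at outcomes: diffusion map embedding, normalized angle kernel, the strongest 10% of connections in each row, and alpha 0.5.

Second, I'll give both states the same preprocessing and usual quality checks. Awake animals move more, so I'll set the motion exclusion rule beforehand and use comparable amounts of data from each state.

Third, I'll correlate the regional time series to get one matrix per scan, and embed each matrix.

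Fourth, I'll look at the gradient maps to confirm that I'm comparing corresponding axes, then subtract the lowest regional score from the highest. A flipped sign won't matter, because it leaves the range the same.

Fifth, I'll compare the states with a model that recognises repeated scans from the same monkey. Treating every scan as a separate animal would overstate my precision.

Finally, I'll plot each animal's awake and anaesthetised values, give the estimated difference with its confidence interval, and put the settings on the slide. My conclusion will be about deep propofol, since that is what I was asked.

I'm going ahead with the single default pipeline.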